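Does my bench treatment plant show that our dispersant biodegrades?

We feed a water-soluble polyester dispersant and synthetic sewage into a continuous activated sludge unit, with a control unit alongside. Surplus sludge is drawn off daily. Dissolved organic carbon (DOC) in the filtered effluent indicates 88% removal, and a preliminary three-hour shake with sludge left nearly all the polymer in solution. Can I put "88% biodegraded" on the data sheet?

Your discarded sludge is an unmeasured exit for carbon. Polymer fragments formed after the three-hour shake may stick to it, so removal can greatly overstate biodegradation. Run sealed, pressure-monitored bottles with CO₂ traps for 28 days, using 100–500 mg/L sludge solids at 2.5–4 mg per mg test carbon. Measure oxygen uptake and DOC in the same bottles. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand. Below 60%, with DOC removal far higher, suspect sorption. Until then, write "88% removed, with biodegradation not distinguished from sorption."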